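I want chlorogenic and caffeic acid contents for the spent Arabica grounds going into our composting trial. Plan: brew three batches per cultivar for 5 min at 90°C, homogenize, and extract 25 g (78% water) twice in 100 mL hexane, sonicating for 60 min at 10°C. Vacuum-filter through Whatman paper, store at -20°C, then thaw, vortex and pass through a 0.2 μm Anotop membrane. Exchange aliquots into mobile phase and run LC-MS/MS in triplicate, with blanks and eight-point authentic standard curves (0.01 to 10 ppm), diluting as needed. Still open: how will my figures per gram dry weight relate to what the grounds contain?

Brewing removes much of both acids, but that loss is fine, because I want what remains in the spent grounds. Each 25 g portion then holds 5.5 g of solids and 19.5 g of water.

Next I add hexane, and I can't see why either acid would move into it. Both are polar, hydrogen-bonding and partly ionized at the pH of coffee. Even with two 100 mL portions, recovering half would need a hexane-to-water distribution ratio of roughly 0.1, and I'd expect orders of magnitude less. Sonication won't change that equilibrium. I would collect coffee oil and discard the acids with the wet cake or aqueous layer.

Any traces then meet the Anotop membrane, which is alumina and binds catechols and carboxylic acids. That loss could be substantial too, although little is left to lose. My standards skip both steps, so excellent curves would reveal neither problem.

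I expect figures near or below quantification limits, probably orders of magnitude under the true contents, and no dry-weight correction will rescue them. I'd extract with roughly 70% aqueous methanol, keep hexane only for optional defatting, and use a PTFE filter. Then I'd check recovery by spiking the grounds and re-extracting the residue.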